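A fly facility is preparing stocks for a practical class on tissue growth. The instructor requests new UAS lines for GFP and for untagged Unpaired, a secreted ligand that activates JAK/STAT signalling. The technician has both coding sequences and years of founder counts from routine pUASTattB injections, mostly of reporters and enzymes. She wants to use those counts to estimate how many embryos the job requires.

Question 1. What would a quick estimate from those records get wrong?

It would assume that the insert cannot affect survival until Gal4 arrives. Several untagged Wnts can kill injected flies in this vector, probably through leaky hsp70 transcription. Yield can then stay at zero despite added embryos, reduced DNA or cooling. Another potent ligand might behave similarly.

Question 2. How should she plan instead?

She should first find out whether untagged Unpaired has been recovered with her vector and site. Without that reassurance, a sensible starting choice is an attB UAS cassette bracketed by two gypsy insulators, which can permit recovery of Wnt lines. GFP belongs in the same vector and site so that the stocks are comparable.

Question 3. Which numbers should decide whether she scales up?

Her own pilot counts should, since the benefit for Unpaired is an extrapolation and even Wg behaves differently between labs. She should inject about 250 embryos per plasmid and score larvae, pupae, fertile adults and founders. Shared poor hatching suggests needle damage, while later losses unique to Unpaired favour redesign over repetition.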